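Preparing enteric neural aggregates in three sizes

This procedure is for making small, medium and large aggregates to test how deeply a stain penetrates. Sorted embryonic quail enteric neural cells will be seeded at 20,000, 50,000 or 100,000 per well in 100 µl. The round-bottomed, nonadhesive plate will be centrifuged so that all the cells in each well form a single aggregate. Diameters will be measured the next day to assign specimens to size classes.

1. Note the culture format. In 18-hour rotating suspensions, these cells make smaller, far more numerous aggregates at 0.67–1.0 million cells/ml. Here each well makes just one, so more cells give a larger aggregate, provided survival and packing stay similar.

2. Seed the three amounts as planned, because cell number sets the size. Five times the cells should give about 1.7 times the diameter, following the cube root.

3. Measure all wells at the same time so that ages match, assign the size classes and proceed to staining.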